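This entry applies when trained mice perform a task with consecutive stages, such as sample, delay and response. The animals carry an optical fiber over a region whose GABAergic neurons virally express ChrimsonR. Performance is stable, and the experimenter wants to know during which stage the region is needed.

1. Start motor cortex at 10 Hz (635 nm, 2 ms, 2 mW at the cable tip). Suppression can greatly outlast channel and synaptic decay, so the customary 40 Hz may silence the following stage too.
2. Start superior colliculus at 20 Hz, because slower trains can leave it partly active.
3. Check each region by optrode in awake, expression-matched mice, since these defaults rest on little evidence. Test 5, 10, 20 and 40 Hz about 20 times each, with 4 s of baseline, a stage-length train and several seconds of recovery.
4. Score suppressed units as 1 − (train rate / baseline rate). Measure between-pulse firing, rebound and recovery too, because that score hides timing.
5. Adopt the lowest nearly fully silencing rate, requiring recovery to be brief relative to the next stage. Otherwise, deficits get assigned to the wrong stage. Adjust power and pulse width if every rate fails.
6. Interleave intertrial illumination to detect nonspecific effects. Normal choices on these trials do not replace the recovery measurement.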